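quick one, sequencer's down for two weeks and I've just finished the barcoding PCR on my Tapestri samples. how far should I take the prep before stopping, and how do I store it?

I'd take it through to finished libraries, which will easily keep for two weeks. Break the emulsions today, do the enzymatic and bead cleanups, then run the library PCR and final cleanup. Check concentration and fragment size now, while there's time to fix problems.

Store the libraries unpooled and undiluted at -20 °C in low-bind tubes. Freeze the leftover purified barcoded product too, so you can repeat the library PCR. Requantify and pool just before sequencing.

If you're short of time, stop once the barcoded product is bead-purified and eluted, and freeze that at -20 °C. Don't store it as emulsion. For DNA plus protein runs, keep and process the first bead supernatant, because it holds the antibody tags.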